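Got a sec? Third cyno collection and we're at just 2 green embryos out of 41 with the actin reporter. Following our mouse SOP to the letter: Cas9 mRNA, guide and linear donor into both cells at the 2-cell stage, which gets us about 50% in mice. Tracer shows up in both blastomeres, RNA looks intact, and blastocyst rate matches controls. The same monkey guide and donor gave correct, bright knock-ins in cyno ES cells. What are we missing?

My best bet is the injection stage. The mouse 2-cell embryo has an unusually long G2 that coincides with genome activation, which is thought to explain its high knock-in rate. Cyno embryos activate their genome around the 8-cell stage, and tend to knock in much better as zygotes than at two cells.

I'd move to zygotes, checking from about six hours after ICSI and injecting once two pronuclei are visible. Start with about 100 ng/µl Cas9 mRNA, 50 ng/µl guide and 100 ng/µl linear donor with arms of about 800 bp, in the cytoplasm. The size of the gain is uncertain, so split the next collection between zygotes and your current timing, using the same mix. Don't inject later to match genome activation: four cells tends to be worse still and invites mosaicism.

Next is too little cutting, or cutting too late. Your tracer proves delivery and the ES cells validate the design, but neither shows that embryos make active Cas9 in time. Before collecting again, sequence the target and run both junction PCRs on any saved dark embryos. Mostly wild-type alleles would send me to Cas9 protein, around 50 to 100 ng/µl precomplexed with guide, and to check the parents for variants under the guide. Plenty of indels without junctions points to repair timing or donor availability. Correct junctions in dark embryos suggest an expression problem, so sequence the insert and score again at expanded blastocyst.

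If zygotes give mostly indels, try transient POLQ knockdown to suppress competing microhomology-mediated end joining. Add 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each, with control guides in siblings.

Third, cytoplasmic donor may not be reaching the nucleus. If zygotes cut well but still don't integrate, try pronuclear injection of RNP with 5 to 10 ng/µl donor. My fallback would be an HMEJ plasmid, with guide sites flanking the arms, or a biotinylated donor with Cas9 fused to monomeric streptavidin.

Freeze every embryo individually from now on, including arrested ones, and record injection times in hours after ICSI. Even a poor collection will then tell you which step failed.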